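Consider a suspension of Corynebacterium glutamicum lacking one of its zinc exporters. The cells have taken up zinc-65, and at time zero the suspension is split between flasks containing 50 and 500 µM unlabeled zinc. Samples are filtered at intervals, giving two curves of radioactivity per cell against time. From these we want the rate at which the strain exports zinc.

A hasty analysis would trust the stronger chase and read any slower decline as weaker export. To see the error, let C be the label in an exportable pool of total size P, and J the total outward flux. Ignoring reuptake, dC/dt = −J × C/P. With J and P roughly steady, C(t) = C0 × exp(−kt), where k = J/P.

But the chase supplies metal, so dP/dt = influx − J. When influx exceeds export capacity, P swells and k falls even at constant J. Inhibition may lower J too. Near the concentration that halves growth (IC50), a tenfold stronger chase can thus reduce tracer efflux by over a third.

The procedure follows. Measure this strain's IC50, and test several chases starting near a tenth of it, well above the tracer concentration. Measure total zinc by ICP-MS before and after each. Compare k and retained label with unchased cells, treating rates as net if uptake continues. Where k falls as total zinc soars, use less.

Experimental support is narrow and does not separate dilution, inhibition and surface binding, so check each strain.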